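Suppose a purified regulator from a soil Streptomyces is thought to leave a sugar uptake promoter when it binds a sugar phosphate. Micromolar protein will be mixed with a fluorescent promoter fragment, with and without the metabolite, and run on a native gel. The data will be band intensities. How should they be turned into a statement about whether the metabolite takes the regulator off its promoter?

Start from where the probe can go. It runs free, shifts as soluble complex, stays in the well, smears, or never appears. Divide the first four signals by the total in a DNA-only lane with equal input, giving F, C, W and S. The missing fraction is M = 1 − (F + C + W + S). Normalizing within lanes would erase M.

Adding ligand therefore gives ΔF = −ΔC − ΔW − ΔS − ΔM. Free probe measures release only when lost complex supplies the gain. The archaeal regulator Csa3 breaks that assumption, since it precipitates with DNA, and its ligand raises F while the complex persists. Whether this regulator does likewise is unknown, so image the wells and include unrelated DNA of similar length, with and without metabolite.

If binding is specific, wells are clear, M is near zero and ΔF matches −ΔC, conclude release. If C holds while W or M falls, or unrelated DNA responds similarly, test for precipitate. Wherever it forms, spin it out and let Kd in the cleared solution, with and without metabolite, decide the claim.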